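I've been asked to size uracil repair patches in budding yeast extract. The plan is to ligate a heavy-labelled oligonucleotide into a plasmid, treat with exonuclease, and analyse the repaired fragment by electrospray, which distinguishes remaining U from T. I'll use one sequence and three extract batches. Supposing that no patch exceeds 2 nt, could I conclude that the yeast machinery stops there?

I'll confirm complete repair with a time course, because the 14 Da gained by replacing U with T nearly cancels the 15 Da lost with one labelled purine.

What bothers me is inferring an enzyme's capacity from a substrate offered in just one physical form. A ceiling may belong to that form, and fresh batches of enzyme would reproduce it faithfully.

My form would be the relaxed circle that ligase leaves. Xenopus egg extract shows just this ceiling on relaxed DNA, yet passes it in about two-thirds of repairs on supercoiled DNA, probably through different protein binding before incision. I don't know whether yeast does likewise, but I could be overlooking much of its range.

So I could claim a cutoff only for relaxed DNA of this sequence. To go further, I'll give half the preparation gyrase and ATP for three hours at 37°C, alongside a mock treatment. After phenol extraction, precipitation and a chloroquine gel, I'll assay the pair together. I'll also add a low-GC downstream sequence and a separate upstream-labelled substrate.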